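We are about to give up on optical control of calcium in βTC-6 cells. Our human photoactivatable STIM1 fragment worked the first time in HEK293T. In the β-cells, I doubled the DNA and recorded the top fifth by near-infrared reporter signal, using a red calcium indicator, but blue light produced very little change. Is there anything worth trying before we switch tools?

Yes, because both the extra DNA and your selection could be hiding good responses. When this kind of actuator relies on native Orai, heavily expressing cells can respond less than faint ones, and HEK293T may give no warning. That is documented for only one β-cell line, so test it in yours.

1. Prepare dishes with the original DNA dose, a lower dose, and a modest dose of a construct carrying the actuator and human Orai1 on one transcript. Fly Orai will not substitute.
2. Record across the full reporter range, keeping barely visible cells and those with flat traces.
3. Measure F0 before any blue light, and calculate (F − F0)/F0 after roughly 100 seconds of stimulation.
4. Graph that value against brightness for each construct, using a two-sided correlation test. Graph the baseline as well, since elevated resting calcium reduces the normalized change.

Look for a downward trend with the actuator alone, and for responses largely unrelated to brightness with Orai1. If the bright cells recover, adopt the paired construct. If your project concerns the native channels, use lower actuator expression instead.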